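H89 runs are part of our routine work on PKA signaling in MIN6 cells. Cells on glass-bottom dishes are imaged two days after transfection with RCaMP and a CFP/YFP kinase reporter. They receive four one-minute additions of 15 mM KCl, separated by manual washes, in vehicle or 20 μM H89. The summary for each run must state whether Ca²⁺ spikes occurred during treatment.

Base the spike call on YC-Nano50, imaged with RCaMP in companion dishes. RCaMP alone can show nothing in H89 while cells keep spiking, probably because early versions bind Ca²⁺ about twentyfold more weakly.

1. Transfect the companions without the kinase reporter, which would occupy YC-Nano50's cyan and yellow channels.
2. Pulse both sets identically in vehicle and H89. Pretreat, and replenish the drug at every wash to maintain inhibition.
3. Plot red intensity and background-subtracted yellow/cyan ratio relative to baseline. Both Ca²⁺ indicators must register all four vehicle pulses to show that they work.
4. Count reversible YC-Nano50 rises timed to KCl in each condition. They must exceed buffer-only responses, since pipetting can shift signals.
5. Describe YC-Nano50-only responses as persisting spikes, measured in parallel cells. If both traces are flat, first check for resting saturation, which would hide spikes.
6. Keep RCaMP for larger rises, because YC-Nano50 saturates and buffers Ca²⁺.

Support for this practice comes from uncalibrated traces, so claims about spike size or PKA specificity need their own calibration and controls.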